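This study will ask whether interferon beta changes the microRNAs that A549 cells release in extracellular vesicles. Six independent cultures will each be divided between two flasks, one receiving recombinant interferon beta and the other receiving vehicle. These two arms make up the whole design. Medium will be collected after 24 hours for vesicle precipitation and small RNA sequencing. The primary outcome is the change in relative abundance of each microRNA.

Sample preparation depends on whether the medium contains virus. When A549 cultures are infected with West Nile virus, direct precipitation brings down viral RNA that could be misread as vesicle contents, and heating by itself leaves some behind. Such samples are given 1 U/mL RNase A at 56°C for 30 minutes and then tested for viral RNA, with their virus-free controls treated to match.

Neither arm here is infected. Recombinant interferon switches on antiviral genes without introducing a viral genome, so there is no viral RNA to clear and no infected arm to match. The treatment would bring an unknown loss of cargo without serving that purpose.

Both arms will be grown in the same batch of vesicle-depleted medium and processed together. Counts will be normalised for library size and composition, and each microRNA will be modelled with treatment as the effect of interest and starting culture as a blocking factor. The false discovery rate will be controlled at 5%. Vesicles will be precipitated directly from clarified medium with ExoQuick-TC.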